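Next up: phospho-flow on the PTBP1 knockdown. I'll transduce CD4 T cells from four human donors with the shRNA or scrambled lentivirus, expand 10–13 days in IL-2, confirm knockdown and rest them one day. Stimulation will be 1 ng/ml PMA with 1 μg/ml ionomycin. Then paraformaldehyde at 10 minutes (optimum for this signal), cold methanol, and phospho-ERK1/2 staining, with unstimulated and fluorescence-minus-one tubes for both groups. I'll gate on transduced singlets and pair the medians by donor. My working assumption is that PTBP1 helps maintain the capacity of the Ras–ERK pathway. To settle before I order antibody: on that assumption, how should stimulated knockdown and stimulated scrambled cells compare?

PMA mimics diacylglycerol, recruiting RasGRP1 and activating protein kinase C, which drive Ras, Raf, MEK and finally ERK phosphorylation. Ionomycin raises cytosolic calcium. Together they bypass the T cell receptor and its proximal kinases. Paraformaldehyde stops the response at its peak, and methanol gives the antibody access, so each cell's fluorescence reports how much phospho-ERK it could generate from that stimulus.

Could bypassing the receptor hide the effect? It would if PTBP1 acted only on the receptor or the early steps leading to diacylglycerol. My assumption, though, concerns the capacity of the Ras–ERK pathway itself, and PMA has to signal through that cascade to reach ERK. Less Raf, MEK or ERK, or more opposing phosphatase activity, would all remain visible. The dose is also modest, at roughly 1.6 nM compared with the tens of nanomolar often used for cytokine assays, so I have little reason to expect it to overwhelm a meaningful defect. The stimulus suits the question.

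Both groups share the transduction procedure, IL-2 expansion and rest. The unstimulated tubes will show any difference in baseline, the fluorescence-minus-one tubes will show background fluorescence, and gating on transduced singlets prevents untransduced cells from diluting the comparison. Pairing removes much of the variation between donors.

On my assumption, then, stimulated knockdown cells should have a lower median phospho-ERK1/2 signal than stimulated scrambled cells from the same donor, with a smaller rise over their own unstimulated baseline. Scrambled cells should shift clearly upwards, while knockdown cells should shift less far or include fewer responders. I would expect a blunted response, since the knockdown will leave some PTBP1, but the assumption doesn't predict its size. I'll order the antibody and look for that direction consistently across the four donors.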